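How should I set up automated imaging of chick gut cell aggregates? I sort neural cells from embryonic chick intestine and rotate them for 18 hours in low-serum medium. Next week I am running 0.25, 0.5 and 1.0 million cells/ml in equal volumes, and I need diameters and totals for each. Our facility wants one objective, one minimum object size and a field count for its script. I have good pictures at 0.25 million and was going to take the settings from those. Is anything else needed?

Best answer: You need a pilot at 1.0 million, because that culture will probably have the smallest aggregates, and far more of them. A size filter tuned on your existing pictures could discard much of it.

More collisions might seem to promise bigger aggregates. However, avian enteric aggregates develop a poorly adhesive coat of crest cells around their neurons, which restricts growth. Nor does that coat guarantee one final size. Expect similar diameters at your two lower densities and a drop at the highest. Possibly many clusters start together, use up the free cells and then fail to fuse. That explanation is untested, and the pattern rests on limited quail evidence, so check it in chick.

1. Count cells after they recover from sorting. Keep rotation speed, duration and sorting gates identical.
2. Pilot both extremes. Choose the objective on the densest culture, trying 20× phase contrast first.
3. Set inclusion rules now, and record tiny or loose clusters in their own category.
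4. For diameters, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl to centre the aggregates.
5. Set the field count on the sparsest culture. If it gave four aggregates per field, you would need 13 fields to reach a minimum of 50.
6. For totals, tile the entire sample, since centred fields are unrepresentative.
7. Compare totals with N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), where N is number, C is starting density, f is the fraction incorporated and d is diameter. This assumes equal volumes, equal packing and negligible division. Four times the density with diameters hypothetically 20% smaller gives nearly eight times the number at equal incorporation.
8. Repeat with independent preparations. If size drops but number rises only fourfold or less, look for dead or unincorporated cells.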